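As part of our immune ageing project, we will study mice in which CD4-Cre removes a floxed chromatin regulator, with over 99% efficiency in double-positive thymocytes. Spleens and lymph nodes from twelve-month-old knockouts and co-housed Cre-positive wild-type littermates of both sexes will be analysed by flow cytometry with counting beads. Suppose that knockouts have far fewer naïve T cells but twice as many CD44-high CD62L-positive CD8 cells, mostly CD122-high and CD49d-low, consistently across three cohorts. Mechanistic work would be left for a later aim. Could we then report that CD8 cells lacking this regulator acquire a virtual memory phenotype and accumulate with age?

Let's take the claim in pieces. CD44-high, CD62L-positive, CD122-high and CD49d-low is the accepted virtual memory profile, and low CD49d argues against conventional antigen-experienced cells. Beads give us absolute numbers, so the doubling is not simply a consequence of losing naïve cells from the denominator. Co-housed Cre-positive littermates cover Cre toxicity and environment, and three cohorts make chance unlikely.

Next we have the words "lacking this regulator". We know deletion exceeds 99% in double-positive thymocytes, but we are counting peripheral cells after a year of selection. The loss of naïve cells could mean that deleted cells convert to virtual memory. It could equally mean that they mature or survive poorly, in which case the rare cells that escaped deletion would have a large advantage. Mature CD8 cells no longer express CD4-Cre, so an escaped allele stays intact.

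Could so few cells matter? Seven doublings expand a population more than a hundredfold, which is feasible over twelve months, especially with the thymus continually supplying new escapees. Moreover, CD8 cells proliferating in a depleted compartment, with spare IL-7 and IL-15, acquire exactly this phenotype. The expanded population could therefore consist largely of cells that still have the regulator, and this would recur in every cohort.

Settling that cannot wait for the mechanistic aim, because it determines which cells we are describing. We should sort the virtual memory cells from the old knockouts and quantify intact versus deleted alleles. We also have only one age, so "accumulate with age" should become "are increased at twelve months" unless we have a young comparison.

For now, we can report that knockout mice have more virtual memory phenotype CD8 cells at twelve months. Until deletion is confirmed in those cells, the risk that they are expanded escapees is too high to describe them as lacking the regulator.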